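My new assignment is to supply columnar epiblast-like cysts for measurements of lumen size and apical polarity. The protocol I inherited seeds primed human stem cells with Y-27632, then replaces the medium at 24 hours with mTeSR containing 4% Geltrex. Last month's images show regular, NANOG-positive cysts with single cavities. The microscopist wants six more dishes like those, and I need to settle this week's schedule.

Overlaying the day after seeding is the usual routine, and its drawback is that it yields no germ cell-like cells. If I needed those, I would add Geltrex at about 2 hours with Y-27632 still present. My job, however, is epiblast-like cysts alone, which a later overlay suits. Going earlier would introduce irregular, mixed cysts and complicate the lumen measurements. I will keep the inherited schedule, adding 4% Geltrex and withdrawing the inhibitor at 24 hours, then refresh daily and confirm columnar shape and NANOG before handing over the dishes.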